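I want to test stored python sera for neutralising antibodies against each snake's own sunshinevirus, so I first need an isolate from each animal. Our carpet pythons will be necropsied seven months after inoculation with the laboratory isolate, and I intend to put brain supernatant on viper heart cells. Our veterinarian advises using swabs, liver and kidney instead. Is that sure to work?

Yes, those specimens yield virus, though not from every snake. At seven months, brain has the most consistent lesions but fails in routine culture, leaving you nothing to test sera against.

Collect weekly oral-cloacal swabs into 3 mL of sterile phosphate-buffered saline, pick those with high loads by qPCR, and culture the fluid after 0.45 µm filtration. This recovers virus, although its advantage over unselected, unfiltered swabs is unmeasured. At necropsy, culture liver and kidney, together or separately. Negative cultures won't exclude infection. Start swabbing now, while you can still resample.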